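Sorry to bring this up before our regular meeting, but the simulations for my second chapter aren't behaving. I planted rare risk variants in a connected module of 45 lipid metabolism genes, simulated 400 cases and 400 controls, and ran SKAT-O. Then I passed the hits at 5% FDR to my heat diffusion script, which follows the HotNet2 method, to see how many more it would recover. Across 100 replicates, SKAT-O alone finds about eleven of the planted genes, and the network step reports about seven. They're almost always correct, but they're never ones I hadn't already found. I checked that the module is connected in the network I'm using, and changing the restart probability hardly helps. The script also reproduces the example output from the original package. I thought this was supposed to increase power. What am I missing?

The problem is the 5% FDR filter. HotNet2 reports strongly connected components, so each member must both send and receive heat. A gene with no starting heat sends none, so your output can only be a subset of your eleven hits. Your script is probably fine, but the power gain comes from picking connected genes out of the near misses you removed.

1. Rerun with the network genes at FDR below 0.5, or the top 20 by p-value if fewer pass, as is common. Use -log10 of the SKAT-O p-value as their heat and zero for the rest. Check that no minimum heat setting filters them out again. Don't pad the list to 50 or 100, because highly ranked null genes connect by chance and can make up most of the output.
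2. Reselect the edge threshold, delta, since the old value won't suit the new scores. Report all four values HotNet2 selects, as picking the best against your planted genes flatters it.
3. Try ten replicates first. Recovering planted genes that missed 5% FDR confirms the fix.
4. For the full run, report precision alongside recall at a few list lengths, since 20 is only a working floor, and compare against the same number of top SKAT-O genes. Include shuffled case/control labels, repeating the gene selection, to check how often you get significant modules by chance.

If the gain stays small, look at the p-values of the roughly 34 missed genes. If they are nearly uniform, HotNet2 has little to work with, so vary effect size or sample size to find where it starts helping.

To expand outward from confident hits instead, use random walk with restart and rank the other genes by heat received, compared with degree-matched random seeds. That can recover genes with no signal of their own and would make a useful comparison for the chapter.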